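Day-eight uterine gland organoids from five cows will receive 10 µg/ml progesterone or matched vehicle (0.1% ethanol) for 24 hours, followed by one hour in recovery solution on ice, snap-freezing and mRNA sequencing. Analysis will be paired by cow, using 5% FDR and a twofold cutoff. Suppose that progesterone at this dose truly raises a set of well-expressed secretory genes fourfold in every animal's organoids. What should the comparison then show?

Let's follow the signal from the medium to the counts. Some progesterone will partition into plastic and matrix, but we have been given a true fourfold response at this dose, so delivery is already accounted for. Ethanol at 0.1%, about 17 mM, could shift some transcripts, but both arms receive it. To hide the response, it would have to interact with progesterone strongly enough to halve the induction, which is unlikely at this level.

Next, we put the organoids on ice for an hour without hormone. Could the extra messages disappear? We would need to lose half of them selectively from the treated arm, whereas cold greatly slows both transcription and decay. Any handling response or loss of organoids should be similar in both arms. Freezing then preserves the RNA, and although the proteins are secreted, their messages stay in the cells we collect.

At sequencing, well-expressed genes give us ample counts, and pairing removes baseline differences between cows. We should therefore see these secretory genes upregulated about fourfold, with log2 fold changes near 2, and most or all should pass both the 5% FDR and the twofold cutoff.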